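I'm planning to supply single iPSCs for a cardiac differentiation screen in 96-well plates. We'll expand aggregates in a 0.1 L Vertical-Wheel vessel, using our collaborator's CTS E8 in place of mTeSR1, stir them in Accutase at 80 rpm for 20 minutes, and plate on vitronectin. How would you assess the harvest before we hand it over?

Your cells pass through a forceful step before anyone looks at them. Such steps tend to remove the least robust material, leaving no sign of it in what remains. In mouse cerebral malaria, sections from flushed brains miss early clots visible in living animals, probably because only firmly lodged ones resist the flush.

Your stirring could act like that flush. Lysed cells never arrive at the counter, so you might see healthy survivors and blame a thin harvest on slow growth.

In an unfamiliar medium, 30–70% can disappear even with viability over 80%, so assess recovery. I can't say whether your line will suffer, so first run a spare vessel beside one in mTeSR1. Draw 3 mL from each while mixing, pellet, and digest in 1 mL Accutase for 20 minutes at 37°C, flicking periodically and triturating at the end. Scale those counts to the vessels and compare with the harvests. If the tube predicts far more cells, shear is the leading suspect, and merely shortening digestion may not help. Test slower stirring, and supply the screen from mTeSR1 meanwhile.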